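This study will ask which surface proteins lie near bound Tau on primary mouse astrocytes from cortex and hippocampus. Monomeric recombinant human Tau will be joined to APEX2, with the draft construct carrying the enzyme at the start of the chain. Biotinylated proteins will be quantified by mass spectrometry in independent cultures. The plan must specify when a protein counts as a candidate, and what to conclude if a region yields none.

Enrichment can identify candidates only if the bait binds, so the draft construct will be replaced with a C-terminal APEX2 fusion. On SH-SY5Y neuroblastoma cells, N-terminal APEX2 can abolish Tau binding despite lying far in sequence from the heparin-binding repeats, while the C-terminal fusion binds dose-dependently. The cause is unknown, and astrocytes may differ. The risk is that an empty list would be mistaken for an absence of receptors, so binding will be verified for each region first.

1. Matched wells will receive fusion, untagged Tau or free APEX2 at 200 nM for 30 minutes at 4 °C. After cold washing, retained protein will be blotted beside the inputs and untreated astrocytes.

2. The bait will pass if its retention resembles that of untagged Tau and exceeds that of free APEX2. Much weaker retention will prompt an integrity check, followed by relocation or reduction of the tag and a repeat test. If neither Tau protein binds, the assay will be tested on cells known to bind Tau before any statement is made about the astrocytes.

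3. A passing bait will be applied at 200 nM in cold, serum-free DMEM/F-12 for 30 minutes at 4 °C. Cells will be washed cold three times and then labeled. Free APEX2 samples will be processed in parallel.

4. Proteins consistently enriched over free APEX2 across independent cultures will count as candidates. A missing protein will not be ruled out as a partner, because the fusion may not preserve all of Tau's interactions.

If a region binds Tau but yields no candidates, its partners will be reported as unidentified. We will report no detectable binding sites only when untagged Tau also fails to bind there and the same assay succeeds on the positive control cells.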